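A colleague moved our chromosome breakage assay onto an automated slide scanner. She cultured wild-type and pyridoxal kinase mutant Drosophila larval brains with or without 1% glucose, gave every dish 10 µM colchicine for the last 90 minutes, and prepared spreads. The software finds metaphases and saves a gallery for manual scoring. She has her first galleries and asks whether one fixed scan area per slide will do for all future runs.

A gallery depends on the supply of arrested cells, and equal colchicine exposure does not arrest these groups equally. In glucose-exposed mutants, roughly two in five mitotic cells keep a spindle, and some enter anaphase. A metaphase finder may skip those anaphases, hiding the failure while returning fewer usable images.

She should inspect unfiltered fields for anaphases and stain parallel brains for tubulin. In future runs, all four groups should receive 1.7 mM tyrosine throughout four hours at 25°C, with colchicine added at 2.5 hours. She can dissolve 0.31 mg/mL in warm 0.7% NaCl, cool it, and add fetal bovine serum to 10%. This roughly halves resistance. Pyridoxal phosphate improves arrest too, but it suppresses the breaks she wants to image.

Since some spindles will survive, she should scan until she has about 800 metaphases from eight or more brains per group. Her existing galleries remain usable. Tyrosine appears not to alter breakage, but the evidence is limited, so she should also scan glucose-exposed mutants prepared without it.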